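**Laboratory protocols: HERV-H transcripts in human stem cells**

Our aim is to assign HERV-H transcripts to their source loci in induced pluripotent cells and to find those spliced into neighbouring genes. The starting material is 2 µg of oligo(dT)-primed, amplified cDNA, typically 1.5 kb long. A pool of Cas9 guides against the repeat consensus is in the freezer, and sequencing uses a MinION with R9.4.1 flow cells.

Most people would reach for the genomic recipe and trust phosphatase to suppress everything off target. On this material, expect fewer than a tenth of available pores to read strands and over half to report adapter. The input has roughly 4 pmol of ends (3 × µg ÷ mean kb), all retaining 3′ hydroxyls. After tailing, these are thought to ligate to adapters without securing the motor strand. Short Fragment Buffer will not wash those adapters away.

1. **Terminate the original ends before anything else.** Treat the 2 µg with 20 U terminal transferase in 50 µL of its buffer, including 0.25 mM CoCl₂ and 0.1 mM ddGTP (37 °C, two hours). Inactivate (75 °C, 20 minutes) and bead-clean. The added nucleotide has no 3′ hydroxyl for ligase to use, which makes this the step you must never skip.

2. **Apply heat-labile phosphatase** (37 °C, 30 minutes) to disable the 5′ ends too. Inactivate it (80 °C, five minutes) so later cuts keep their phosphates.

3. **Cleave with 10 pmol of Cas9-guide complex** (37 °C, 15 minutes). HERV-H molecules now carry fresh ends.

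4. **Degrade Cas9 with thermolabile protease** (56 °C, 10 minutes), then inactivate (70 °C, 15 minutes), or use your enzyme's own conditions. Exposing the shielded ends gives around four times the yield and evens out read direction.

5. **Attach adapters after dA-tailing.** Purify with 0.4× beads and Short Fragment Buffer, which retains shorter molecules.

6. **Monitor pores for half an hour.** Adapter should be scarce. If it persists, suspect the transferase reaction. If pores sit empty, suspect a shortage of adapted target.

7. **Check read starts at each guide.** A directional ratio around 1.5 is attainable, though guides differ. More than 80% from the PAM side suggests leftover Cas9.

8. **Measure chimeras, because they can mimic repeat-gene splicing.** Use a foreign DNA spike containing a target site, and calculate the share of its reads linked to human cDNA.

This procedure has had little independent validation. Repeat these checks before adopting newer chemistry or a small gene panel, which may yield far less.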